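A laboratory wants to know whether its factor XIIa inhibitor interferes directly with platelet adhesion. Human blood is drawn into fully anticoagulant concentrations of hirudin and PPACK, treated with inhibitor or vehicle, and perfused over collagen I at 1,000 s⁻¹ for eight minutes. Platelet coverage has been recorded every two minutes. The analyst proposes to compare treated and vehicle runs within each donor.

Such images arise as platelets tether to collagen-bound von Willebrand factor, activate and aggregate. Collagen alone can mislead when the endpoint is fibrin in recalcified blood, because it yields little to inhibit. Adding immobilised tissue factor can then reveal a larger absolute effect of factor XIIa blockade, although laboratories differ and you should check locally.

Here, however, hirudin and PPACK block thrombin, and the endpoint is adhesion. No fibrin baseline is needed, so collagen alone is appropriate. Subtract treated from vehicle platelet coverage for each donor, and report the mean difference with its confidence interval.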